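Glance at a large landmark error after brain sections are aligned to an atlas, and you'll blame the algorithm. But a person placed those landmarks, and her inaccuracy can make up most of the distance. You find out by testing each separately on simulated sections. Any score with two contributors overstates the one you happen to be thinking about.

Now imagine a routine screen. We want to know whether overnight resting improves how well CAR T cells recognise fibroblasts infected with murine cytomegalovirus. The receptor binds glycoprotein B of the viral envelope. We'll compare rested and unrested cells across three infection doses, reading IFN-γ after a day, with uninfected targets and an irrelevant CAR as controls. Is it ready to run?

Count the contributors. IFN-γ is our landmark distance, the fibroblasts are the algorithm we mean to judge, and free virions are the forgotten annotator. We know that virions can switch on such a CAR by themselves, and both controls stay silent either way. If resting simply sharpened the response to particles, we'd report improved recognition of cells.

So the plan needs two additions, because cytokine that tracks dose doesn't show that cells are being recognised. Give rested and unrested T cells purified virions with no targets: 50,000 cells, zero and 0.5–8 infectious units each, for 24 hours. Then get separate evidence from the fibroblasts, by confirming antigen on their intact surfaces and asking whether resting increases lysis over matched non-transduced controls.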